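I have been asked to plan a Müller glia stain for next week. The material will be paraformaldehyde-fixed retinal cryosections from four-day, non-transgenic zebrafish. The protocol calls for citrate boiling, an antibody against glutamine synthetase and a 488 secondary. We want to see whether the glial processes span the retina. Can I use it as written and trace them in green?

What besides my antibody could be green? Boiled zebrafish retina makes me think of reporters, because YFP and DsRed can come through citrate boiling, and borohydride bleaching too. Labs differ in what they find, so with a YFP line I would check treated, unstained sections before trusting a 488 stain. Otherwise I might trace the reporter and call it glutamine synthetase.

These fish carry no transgene, though. There is no fluorescent protein to survive, which leaves no reason to reserve a channel or run a before-and-after quenching test.

I still need the ordinary control for tissue autofluorescence and stray secondary binding. A section from the same batch, boiled with the rest and given no primary, will cover that. I will image it at the same exposure as the stained slides and look for radial processes that stand above its background.

I will follow the protocol as written, keep the 488 secondary and trace the glia in green.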